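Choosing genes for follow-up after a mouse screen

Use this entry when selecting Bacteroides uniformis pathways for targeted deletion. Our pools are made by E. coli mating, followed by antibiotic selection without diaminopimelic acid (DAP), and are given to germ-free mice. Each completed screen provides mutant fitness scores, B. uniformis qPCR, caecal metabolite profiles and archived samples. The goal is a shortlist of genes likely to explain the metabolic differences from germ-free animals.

1. Check caecal DNA for the E. coli donor before ranking any genes. It can survive selection and colonise the mice, so you could spend months deleting Bacteroides genes to explain another organism's chemistry. Use shotgun profiling or E. coli qPCR, because our routine assay detects only B. uniformis.

2. Include germ-free, extraction-blank and donor-spiked controls to expose false signals and failed detection. Confirm hits with donor markers and culture, as dead cells also leave DNA.

3. Culture the archived dose aerobically with and without DAP, since air suppresses B. uniformis and reveals survivors. Blank plates do not replace testing the mice.

4. Proceed with the shortlist if only B. uniformis is detected, recording the detection limit so that others can judge the claim.

5. If donor is found, record a mixed exposure and reproduce the key differences with pure wild type or a verified clean pool before starting deletions. Take particular care over lactate, succinate and other compounds E. coli makes or consumes, since either species or their interaction could be responsible.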